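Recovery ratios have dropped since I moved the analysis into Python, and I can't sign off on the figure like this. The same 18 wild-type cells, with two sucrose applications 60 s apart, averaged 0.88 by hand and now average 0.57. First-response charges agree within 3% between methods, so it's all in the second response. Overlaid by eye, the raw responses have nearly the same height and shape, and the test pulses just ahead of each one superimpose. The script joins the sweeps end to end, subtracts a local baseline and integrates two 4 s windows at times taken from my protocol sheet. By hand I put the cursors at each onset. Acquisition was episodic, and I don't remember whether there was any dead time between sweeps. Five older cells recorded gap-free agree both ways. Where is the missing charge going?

It is most likely falling outside your second integration window. Joining episodic sweeps removes any dead time, so the second response appears earlier in the joined trace than your protocol sheet says. The window then opens late and misses the start. That explains why first responses and gap-free cells agree. If the local baseline also lands on the response, subtracting it removes even more charge.

To check, plot one affected cell with the script's baseline and integration windows shaded. Compare the sweep start-to-start interval in the file header or acquisition protocol with the sweep length (samples divided by sampling rate). The difference, summed over the intervening gaps, should match the offset.

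Fix it by analysing each sweep separately, timing the window from the recorded valve trigger or its programmed time within that sweep, with the baseline just before it. If neither is available, detect onset with the same rule for both responses. Should the windows prove correctly placed, check whether the second baseline includes a test pulse or sweep boundary.

Rerun all 18 cells and the five gap-free ones, and sign off once they match the hand values cell by cell. I'd expect about 0.88. Confirm the true application interval too, before putting 60 s in the legend.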